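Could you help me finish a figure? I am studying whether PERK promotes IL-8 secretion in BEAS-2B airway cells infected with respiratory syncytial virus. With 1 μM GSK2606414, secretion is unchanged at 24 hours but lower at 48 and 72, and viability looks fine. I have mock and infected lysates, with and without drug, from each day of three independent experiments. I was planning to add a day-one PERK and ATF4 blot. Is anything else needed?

A day-one blot could lead you to credit PERK for a late effect involving two sensors. In Zika-infected A549 cells, this inhibitor can leave phospho-IRE1α intact at 24 hours yet partly lower it afterward. That knowledge comes from one cell line and strain, so test your own system.

1. Most importantly, run every day's lysates for PERK, phospho-IRE1α, total IRE1α and a loading control. Add tunicamycin controls with and without inhibitor.

2. Judge PERK blockade by loss of its upper band. Trust ATF4 or spliced XBP1 only when infected vehicle samples show them, since both can vanish while the sensors remain phosphorylated.

3. Take R as phospho-IRE1α over total IRE1α. Each day's percent inhibition is 100 × (1 − R with drug / R with vehicle). Apply a paired test to log ratios, and check whether totals changed.

4. If IRE1α shifts, run a dose series on that day and read both sensors. They may respond together at every useful dose. If so, state that in the figure and check IL-8 after depleting PERK.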